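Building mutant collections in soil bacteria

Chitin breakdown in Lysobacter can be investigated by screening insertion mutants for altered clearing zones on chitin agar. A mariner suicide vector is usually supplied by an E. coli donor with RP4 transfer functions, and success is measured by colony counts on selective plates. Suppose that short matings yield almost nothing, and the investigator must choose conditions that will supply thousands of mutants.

Longer matings and heavier donor inputs create more opportunities for transfer, but also for lethal zygosis, the death of recipients from repeated conjugation. Native RP4 limits repeat encounters through its entry-exclusion protein, TrbK. Conventional suicide vectors omit it.

The remedy is to include trbK between the transposon ends, under expression signals that function in the recipient. The cassette occupies only a few hundred bases. Remove or methylate restriction sites and avoid the host's CRISPR targets, since DNA that is destroyed on arrival cannot confer protection.

Evaluate the modified and original vectors in triplicate at 1:1, 10:1 and any other intended ratio, keeping recipient numbers and duration equal. Lysobacter may need an overnight mating even with trbK. After removing donors by counterselection, express survival as viable recipients divided by those from a donor-free incubation. Rank conditions by absolute mutant number, because a high percentage among few survivors makes a poor collection.

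The benefit varies with host and conditions, and editing above 10:1 remains untested. Protection may merely prevent a decline, in which case transposase expression is the next variable to adjust.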